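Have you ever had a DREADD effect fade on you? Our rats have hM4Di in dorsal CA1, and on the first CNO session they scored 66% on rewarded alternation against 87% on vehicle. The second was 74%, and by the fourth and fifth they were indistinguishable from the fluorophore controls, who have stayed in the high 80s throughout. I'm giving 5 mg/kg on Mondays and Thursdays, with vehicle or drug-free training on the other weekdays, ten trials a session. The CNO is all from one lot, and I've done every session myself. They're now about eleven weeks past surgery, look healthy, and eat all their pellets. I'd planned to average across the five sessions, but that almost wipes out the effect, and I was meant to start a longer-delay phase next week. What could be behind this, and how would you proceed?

Fading can happen with repeated DREADD sessions. My best bet is that your rats have learned to manage with CA1 partly inhibited, helped by all that practice between doses.

- If they are compensating, a longer delay or an unfamiliar room may bring the deficit back. Cut drug-free training to the minimum that holds baseline.
- The CNO solution may have deteriorated or precipitated if you're reusing a stock, even from one lot. Make it fresh each day, check for crystals and dose by current weight.
- Receptor desensitization is possible, though less likely with twice-weekly dosing. Recovery after a two-week drug break would point that way.

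Keep next week's longer delays, but make them diagnostic. Using fresh CNO, interleave your usual delay with 30 to 60 seconds over two CNO and two vehicle sessions, counterbalanced in both groups. A deficit at both delays suggests the old solution, while one only at the long delay favors compensation.

If neither shows anything, take the break, then confirm inhibition by recording or task-induced Fos, and check expression. Losing expression by eleven weeks would be unusual. I wouldn't raise the dose, which invites clozapine effects.

They could also be relying on cues on the arms, which longer delays leave intact. To check before perfusing, rotate a cross maze unpredictably by 90° or 180° between sample and choice, keeping the start and correct location fixed in the room. Give at least four drug-free rotation sessions first.

Report the planned average alongside the time course, testing group by drug by session in a mixed logistic model. With only ten trials, that initial 66% is a rough estimate.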